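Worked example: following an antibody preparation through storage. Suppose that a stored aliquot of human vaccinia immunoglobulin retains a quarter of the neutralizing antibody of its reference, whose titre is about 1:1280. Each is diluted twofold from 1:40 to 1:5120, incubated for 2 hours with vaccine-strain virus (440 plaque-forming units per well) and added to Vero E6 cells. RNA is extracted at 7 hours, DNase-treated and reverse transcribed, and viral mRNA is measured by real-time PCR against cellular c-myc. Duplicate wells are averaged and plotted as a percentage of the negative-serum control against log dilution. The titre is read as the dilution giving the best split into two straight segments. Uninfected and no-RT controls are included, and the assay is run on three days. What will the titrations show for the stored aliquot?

If you got the wrong titre with clean uninfected and no-RT controls, I would look first at the curve fitting, which neither control tests. A neutralization curve is sigmoid and has two bends, whereas your fit allows one. A weaker sample shows more of its upper plateau within the dilution range, so the split could move towards the upper bend and understate the loss. Taking the reference's 1:1280 as the point where viral mRNA begins to climb, though, the aliquot should have four points on the low segment, from 1:40 to 1:320, and four beyond it. The upper plateau would have to dominate the series to pull the split far. With this coverage, I would expect at most about one dilution step of error, against a true shift of two.

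The other place I would look is c-myc. Vaccinia shuts down host expression, and this transcript is short-lived, so the denominator could fall in poorly neutralized wells. However, 440 plaque-forming units should infect only a small minority of a typical monolayer, and 7 hours allows little spread. Most c-myc RNA will come from uninfected cells. Any remaining effect depends on how much virus escapes neutralization, so it would reshape both curves alike and preserve their horizontal separation.

That separation follows directly from concentration. With a quarter of the neutralizing antibody, the aliquot at 1:320 supplies the same activity as the reference at 1:1280, and viral mRNA at 7 hours reports the virus that still entered cells.

You should therefore see a curve of similar shape shifted two twofold steps towards lower dilutions, giving a titre of about 1:320. Both preparations should suppress viral mRNA strongly at the lowest dilutions, with the aliquot rising towards the negative-serum level sooner. An individual day might read 1:160 or 1:640, but the three runs should show the roughly fourfold loss.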